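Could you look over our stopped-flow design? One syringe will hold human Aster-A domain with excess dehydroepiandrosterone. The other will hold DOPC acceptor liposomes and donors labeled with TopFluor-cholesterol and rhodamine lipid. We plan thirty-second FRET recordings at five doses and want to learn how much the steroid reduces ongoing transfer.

Each shot would record protein that has been sitting in steroid and is only just meeting membranes. Aster-A treated this way hesitates, for longer at higher doses, before transfer accelerates. Thirty seconds could capture only that hesitation and exaggerate the ongoing inhibition.

1. Move the steroid to the liposome syringe and allow two minutes before firing against protein alone. This removes nearly all the delay.
2. Aim for 125 nM protein and 8 µM lipid from each liposome population after mixing. Include vehicle and protein-free shots with identical solvent.
3. Record for at least ten minutes, extending any trace that remains flat or is speeding up. Normalize to the starting signal of the matching protein-free shot.
4. Look through each full recording. With no delay, inhibition is 1 − v(steroid)/v(vehicle), using initial slopes minus protein-free slopes. Otherwise, report the steepest slope and, separately, when its tangent crosses the baseline.

Expect incomplete inhibition even at your highest dose, and run all five with the steroid on the liposome side.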